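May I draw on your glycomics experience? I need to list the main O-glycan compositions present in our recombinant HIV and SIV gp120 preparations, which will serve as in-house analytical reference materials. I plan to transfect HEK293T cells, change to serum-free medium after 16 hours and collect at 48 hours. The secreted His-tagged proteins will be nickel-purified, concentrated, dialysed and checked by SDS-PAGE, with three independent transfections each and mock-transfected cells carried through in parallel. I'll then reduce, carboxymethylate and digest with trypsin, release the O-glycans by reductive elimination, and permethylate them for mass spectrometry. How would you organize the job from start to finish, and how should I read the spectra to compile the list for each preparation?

The spectrometer responds to the masses of released sugars, whatever their origin. Residual serum or host glycoproteins could therefore give O-glycan peaks even if gp120 had none. Serum-free collection and purification should limit this background, and the mock reveals most of it. Since the list describes each preparation, shared peaks need only be flagged. Proving attachment to gp120 would require glycopeptide analysis.

Alkaline release also frees some of gp120's abundant N-glycans. Without any O-glycans, the spectrum would still show these, along with hexose ladders and matrix ions. They are mostly heavier and compositionally distinct, however, with reduced Man5 near m/z 1595.8, so they are unlikely to hide the main O-glycans.

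The tag or nickel step would have to strongly favour particular glycoforms to change the list. Nickel binds the histidines largely regardless of sugars, and although a tag might affect occupancy nearby, the resulting material is exactly what needs describing.

The plan can therefore proceed. Process each transfection separately beside an equal volume of mock, with fetuin as a separate positive control. After the gel check, reduce, carboxymethylate, digest and clean up on C18, optionally removing N-glycans with PNGase F and a second C18 step. Release with alkaline borohydride at about 45°C overnight, neutralize, desalt by cation exchange and evaporate borate with acidified methanol. Then permethylate, clean up and acquire positive-ion MS and MS/MS.

Read the peaks as sodiated, permethylated alditols. Likely candidates are Hex1HexNAc1 at m/z 534.3, its mono- and disialylated forms at 895.5 and 1256.6, and Hex2HexNAc2 at 983.5, with sialylated forms at 1344.7 and 1705.9. Merge alternative adducts and undermethylation satellites 14 Da lower, and exclude N-glycans. For each preparation, list the recurring, fragment-confirmed compositions with their masses, approximate relative intensities and levels in the mock.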